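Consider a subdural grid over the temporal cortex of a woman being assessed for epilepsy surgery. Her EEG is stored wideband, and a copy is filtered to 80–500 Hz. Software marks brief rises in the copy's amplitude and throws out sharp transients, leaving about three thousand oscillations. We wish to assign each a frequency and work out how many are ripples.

Model a burst as a sinusoid at f₀ under a Gaussian envelope with standard deviation σ. Its amplitude spectrum is approximately X(f) ∝ exp[−2π²σ²(f − f₀)²]. For f₀ = 70 Hz and σ = 0.015 seconds, roughly two-thirds of peak amplitude remains at 80 Hz.

Filtering gives H(f)X(f), so even a perfect filter H passes this tail, whose maximum lies in-band. Being oscillatory, the burst also survives transient rejection.

Recovering f₀ therefore requires X itself. Take the unfiltered time-frequency spectrum at each event's center, handle line noise, search 60–500 Hz, and tally peaks under 80 Hz separately as gamma.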